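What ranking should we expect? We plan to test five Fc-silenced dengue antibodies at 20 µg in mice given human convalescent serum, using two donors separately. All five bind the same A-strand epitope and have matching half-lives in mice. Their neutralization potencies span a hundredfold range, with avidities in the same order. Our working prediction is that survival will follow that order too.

Best answer: Unequal clearance would be most people's concern, but the matching half-lives dispose of it.

You are using measurements made without a competitor to forecast performance with one. That can mislead when candidates bind different sites, because a strong binder may be badly placed to exclude its rivals. This is probably why neutralization and avidity are poor guides across dengue epitopes, where suppression of the same serum's enhancement in culture does better. It may also explain why mouse serum can reject antibodies that protect against human serum.

Your five, however, share one epitope, so within each donor's serum they face the same rivals from the same position. Among fusion-loop antibodies, neutralization and avidity appear to track protection, and the same is plausible, though unproven, for the A strand. Expect the stronger antibodies generally to protect better, with ties if several protect fully, and run the experiment as planned.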